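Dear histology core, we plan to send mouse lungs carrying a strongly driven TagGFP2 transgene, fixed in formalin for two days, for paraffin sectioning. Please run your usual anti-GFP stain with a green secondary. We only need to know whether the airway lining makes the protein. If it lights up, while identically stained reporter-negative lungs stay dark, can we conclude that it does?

Dear colleague, your label will sit on top of a signal that processing is commonly presumed to remove. Strong signals can outlast such treatment, because a remnant is enough to register. Abundant TagGFP2 can itself remain visible in paraffin sections, though labs' experiences differ, and anyone relying on that should check a known positive.

Some of your green might therefore come from the reporter and some from the antibody. However, you are asking only whether the protein is there, and either source means that it is. Your negative lungs cover autofluorescence and nonspecific binding. So yes, that result would support your conclusion, and we'll run the stain as requested.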